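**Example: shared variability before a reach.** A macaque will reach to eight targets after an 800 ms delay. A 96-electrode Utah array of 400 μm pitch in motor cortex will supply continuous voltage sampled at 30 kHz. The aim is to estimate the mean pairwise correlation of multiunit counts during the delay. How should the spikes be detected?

The quantity sought is joint variation, so it matters whether detection errors are independent. False events private to one sensor tend to weaken a correlation. False events caused by a fluctuation common to two sensors strengthen it, since both totals rise at once.

On this array, the common fluctuation is background voltage extending over several electrodes. Were it to supply a tenth of each channel's events, a true value of 0.10 would read about 0.19 for Poisson-like counts, and movement preparation would seem far more coordinated than it is.

Subtracting the median can leave enough background to do this at 400 μm, and waveform inspection may reveal nothing. Detection should therefore follow whitening. Filter at 300 Hz high-pass, remove dead channels and subtract the median to obtain X. Decompose its covariance as EΛEᵀ and form W = E(Λ + εI)^(−1/2)Eᵀ, with ε just large enough to stabilise tiny eigenvalues. Mark events exceeding 3σ in WX, recalculate the covariance of X without them, and apply the updated W to all of X. Take negative crossings, initially at 6σ. Finally, check that excess coincidences within ±0.5 ms have largely vanished and that most channels retain their rates.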